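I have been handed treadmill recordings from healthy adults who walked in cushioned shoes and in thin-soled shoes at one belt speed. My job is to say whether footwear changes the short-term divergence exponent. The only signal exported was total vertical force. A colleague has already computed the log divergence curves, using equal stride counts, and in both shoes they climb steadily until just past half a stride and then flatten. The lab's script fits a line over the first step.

Does one step cover the same part of every curve? It would not if I were also analysing centre of pressure, which keeps rising for about 1.5–2 strides mediolaterally and longer anteroposteriorly. Then I would consider fitting each curve between 10% and 90% of its height.

But I have only vertical force, and it bends just after the window closes in both shoes. The script therefore captures the rapid rise without the plateau. I will fit from 0 to 0.5 stride as usual and compare the slopes within each walker.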